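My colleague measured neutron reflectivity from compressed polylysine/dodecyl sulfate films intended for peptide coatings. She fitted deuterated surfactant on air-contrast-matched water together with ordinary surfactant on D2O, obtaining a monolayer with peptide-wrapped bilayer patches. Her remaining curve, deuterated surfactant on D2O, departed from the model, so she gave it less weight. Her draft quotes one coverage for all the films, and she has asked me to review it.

The remaining curve needs its full weight back, because it may record a different structure. Two compatible contrasts do not establish what a third isotopic composition will form. Patches covering over a third of a surface can become undetectable when both surfactant and water are deuterated, with no change to the monolayer.

She should simulate each curve from zero coverage upwards, removing both the bilayer and its underlying peptide for the zero case. Removing the surfactant alone would accomplish little in the disputed contrast, where the peptide provides most of the patch signal.

She should then refit with the chains, heads, monolayer-bound peptide and layer thicknesses shared, while the two patch volume fractions vary by contrast and can reach zero. If this is clearly better than the fully tied fit, the draft should list coverage by composition and describe any zero as no extended structures resolved. Otherwise, one value can stay.

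An isotope effect cannot be assumed for polylysine. Fresh films and ellipsometry for each composition would help separate it from preparation differences or misassigned peptide.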